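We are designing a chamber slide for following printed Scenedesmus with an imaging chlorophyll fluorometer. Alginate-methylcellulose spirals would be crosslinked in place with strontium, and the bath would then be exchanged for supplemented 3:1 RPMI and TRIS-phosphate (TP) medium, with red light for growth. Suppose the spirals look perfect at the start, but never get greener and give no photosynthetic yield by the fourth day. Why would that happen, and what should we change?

That is what printed Scenedesmus does when it goes directly from strontium into this RPMI blend, and the underlying cause is unknown. It starts out looking normal, does not grow, and loses detectable yield within four days. Exchanging the liquid around a fixed spiral is the same direct transfer as lifting a print into a new well. Going through the medium one ingredient at a time can mislead you, as most components appear harmless to the algae in everyday use.

The prevention is established, and it takes one extra liquid exchange.

1. Make up TP before printing, replacing its ammonium chloride with sodium nitrate at 0.75 g/L. This matters if beta cells or islets will join later, because working experience is that ammonium chloride harms them.

2. Cover the spirals with 70 mM SrCl₂ for ten minutes.

3. Drain the chamber and refill it with TP straight away, making sure that every spiral is submerged. Don't swap in a plain buffer, which has not been shown to do the same job.

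4. Leave the TP in place for five minutes. This is the step that decides the outcome. A quick flush is tempting in a chamber, but half a minute preserves only roughly 20% of normal yield.

5. Drain the TP, add the co-culture medium, and put the slide under red light.

6. Image on days four and seven. A neighbouring chamber kept in TP throughout gives you a reference for both the culture and the fluorometer.

Don't discard soaked spirals because their first yield maps are weak. Grown without mammalian cells, they remain viable for a week at least, and can take four to seven days to come up to normal yield. Build the five-minute TP hold into your filling sequence, and use it for every algal chamber that will receive the blend.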